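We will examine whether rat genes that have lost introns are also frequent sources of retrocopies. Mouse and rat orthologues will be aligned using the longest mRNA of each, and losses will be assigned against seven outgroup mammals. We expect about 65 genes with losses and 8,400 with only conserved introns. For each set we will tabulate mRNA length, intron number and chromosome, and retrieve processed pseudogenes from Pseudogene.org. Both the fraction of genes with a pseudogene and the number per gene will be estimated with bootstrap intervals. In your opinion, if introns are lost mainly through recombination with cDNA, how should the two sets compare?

Genes that have lost introns should more often have a processed pseudogene, and should have more of them per gene, than genes with only conserved introns.

Both outcomes need the same intermediate, a cDNA copied from spliced mRNA in the germline. Recombination with the parent locus removes an intron, while insertion elsewhere creates a retrocopy. Genes whose transcripts are often reverse transcribed should therefore experience more of both. Loss by direct genomic deletion would not by itself predict this association.

Could easier detection of pseudogenes from short mRNAs produce the same pattern? The loss set would have to be substantially shorter, and its selection does not favour that. A gene with more introns has more chances to lose one and tends to have a longer mRNA, which would, if anything, work against the predicted excess. The same pseudogene annotation serves both sets, and the planned table of lengths will expose any marked imbalance. This is not a reason to change the design or the expectation.

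The roughly 65 genes with losses will determine the precision, with an interval on their pseudogene fraction of up to about 12 percentage points either way. The mean count will be noisier because a few parent genes yield many copies. A clear excess on both measures would support cDNA-mediated intron loss.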